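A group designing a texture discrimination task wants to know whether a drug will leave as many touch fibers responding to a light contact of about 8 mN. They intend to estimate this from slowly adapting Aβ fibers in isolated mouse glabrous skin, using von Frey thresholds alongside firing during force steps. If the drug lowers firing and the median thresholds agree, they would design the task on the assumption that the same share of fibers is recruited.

The usual approach treats equal filament medians as equal thresholds, which overlooks how the readings are rounded.

Let a fiber's true threshold be T, and let neighboring filaments deliver forces a and b. Even without noise, the recorded value is b whenever a < T ≤ b. Suppose a is 4 mN and b is 10 mN. Thresholds of 5 and 9 mN both read as 10, although only the first is reached by an 8 mN contact. Equal medians therefore cannot establish equal recruitment.

Mouse afferents can indeed fire less after treatment while their filament medians match, though the case for concealed shifts leans more on this arithmetic than on the scant recordings.

Removing the rounding requires a force that passes through every value. Apply a feedback-controlled ramp through a flat 0.8 mm tip, from 0 to 100 mN over 10 seconds. A first spike at t seconds gives T = 10t mN. Calculate the drug-minus-control difference and its confidence interval.

The group should estimate recruitment from the fraction of ramp thresholds at or below 8 mN, and assume preserved thresholds only if the interval excludes a shift large enough to affect the task.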